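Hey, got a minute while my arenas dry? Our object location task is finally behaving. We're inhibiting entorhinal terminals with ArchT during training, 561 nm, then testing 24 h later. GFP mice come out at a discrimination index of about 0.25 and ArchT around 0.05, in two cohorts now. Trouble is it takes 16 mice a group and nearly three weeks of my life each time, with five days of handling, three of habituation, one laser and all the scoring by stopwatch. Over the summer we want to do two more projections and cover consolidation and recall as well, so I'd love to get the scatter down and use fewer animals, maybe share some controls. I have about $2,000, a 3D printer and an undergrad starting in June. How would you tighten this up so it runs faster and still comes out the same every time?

I'd keep the handling and habituation, and save time on scoring and throughput.

- Spend the money on four matching arenas, cameras and printed object mounts. Run habituation and laser-free sessions in parallel.
- Have the undergrad validate DeepLabCut or SLEAP against blind hand scores from your existing videos.
- Pilot testing each mouse twice, a week apart, with new objects and counterbalanced laser order. Averaging repeats of each condition can reduce scatter further, but keep 16 per group until your SD justifies fewer.
- Share GFP controls only within concurrent cohorts with matching light timing, splitting them across projections.
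- Stagger cohorts around the laser, and test consolidation and recall in your proven projection first. Light during the test might distract even GFP mice, so shield the ferrules and check that their 0.25 holds before sizing the recall groups.

For consolidation, consider hM4Di with local agonist infusion, since prolonged ArchT activation at terminals can increase spontaneous release.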